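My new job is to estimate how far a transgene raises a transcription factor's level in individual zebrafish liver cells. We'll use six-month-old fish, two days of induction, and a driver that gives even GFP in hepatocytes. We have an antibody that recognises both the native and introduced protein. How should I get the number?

Grinding up livers would give one value for thousands of cells, and whatever stays constant in a mixture mutes whatever changes. In neurons, kinase activation at the membrane can barely register in whole-cell extracts, probably because the remaining kinase is unaffected. Here, quiet hepatocytes and other cell types would make me underestimate the responders.

In fly fat body, a driver with uniform GFP can give detectable buildup of another protein in only a minority of cells. That's only a suspicion for fish, but staining will settle it. I'll stain the factor in induced and uninduced sections, counting hepatocytes with a nuclear counterstain, and blot matched livers. If only a fraction f responds, I'll convert the blot ratio B to 1 + (B − 1)/f and check it against the imaged intensities, since other cell types still dilute it.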